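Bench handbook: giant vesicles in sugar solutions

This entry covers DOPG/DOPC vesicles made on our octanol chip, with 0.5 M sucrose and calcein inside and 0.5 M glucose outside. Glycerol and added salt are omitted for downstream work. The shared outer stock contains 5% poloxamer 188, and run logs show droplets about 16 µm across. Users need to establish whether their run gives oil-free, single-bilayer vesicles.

1. **Image a trial batch with a membrane label.** Count calcein-filled vesicles, since shed oil alone proves nothing. Without glycerol, our stock's surfactant level can split vesicles as octanol detaches. Other labs' outcomes run from consistently good to almost no survivors, for no established reason.

2. **If dye escapes and few vesicles remain, try 0.1% w/v poloxamer outside and 0.02% inside.** Excess surfactant is the first suspect.

3. **If caps linger, use 25 mg/mL of 2:1 DOPG:DOPC.** Both concentration and charge encourage separation. Steps 3–5 reflect a single setup, so repeat the imaging after each adjustment.

4. **Run at about 1 mm/s for 30 seconds in a channel roughly 13 µm high.** Slow, confined travel helps the oil pocket form and leave. Calculate speed as total flow over cross-sectional area.

5. **Centrifuge still-capped samples for one minute at 2,000 × g.** Gentle spinning can remove pockets, whereas hard spinning fragments membranes.

6. **Compare α-hemolysin-treated and untreated aliquots.** Calcein loss from only the treated vesicles supports a single bilayer.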